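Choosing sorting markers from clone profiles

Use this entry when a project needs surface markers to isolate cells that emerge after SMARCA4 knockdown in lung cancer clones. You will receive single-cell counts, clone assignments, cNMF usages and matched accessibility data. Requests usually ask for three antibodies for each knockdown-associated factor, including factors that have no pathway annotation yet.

A panel taken straight from top genes may target a population that does not exist. An unannotated, weakly coexpressed factor can reflect variability among dissimilar cells.

1. Measure similarity among high-usage cells, because sorting presumes resemblance.
2. Correlate clone usage with within-clone expression dispersion, because variability should spread cells apart.
3. Repeat both on factors refitted to gene-shuffled data, because NMF also factors noise.
4. Check depth matching and ATAC entropy for artifacts and independent support, respectively.
5. If low similarity and high dispersion hold up, report heterogeneity and withhold the panel. Other lines may involve different genes.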